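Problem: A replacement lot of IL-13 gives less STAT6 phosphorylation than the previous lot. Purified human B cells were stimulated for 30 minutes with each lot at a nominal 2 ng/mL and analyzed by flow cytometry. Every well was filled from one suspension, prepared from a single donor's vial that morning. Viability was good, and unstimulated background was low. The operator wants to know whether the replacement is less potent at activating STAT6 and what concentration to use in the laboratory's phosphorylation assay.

Early pSTAT6 can mislead when it is used to rank different people by functional response. Donors vary in a truncated IL-13Rα1 isoform that supports phosphorylation while opposing later gene induction, and such rankings need a downstream readout such as next-day CD23 over an untreated culture. Here, all wells came from the same suspension, so both lots encountered the same receptor mixture. Phosphorylation is also the outcome of interest. Compare the lots with an ordinary pSTAT6 titration.

1. Check each lot's reconstitution volume, carrier protein, storage and freeze-thaw history. Take a fresh aliquot of each.
2. Prepare matching threefold dilution series, for example ten points downward from a final concentration of 100 ng/mL. Include cytokine-free wells, and run everything in duplicate.
3. Dispense one rested B-cell suspension across the plate. Stimulate for 30 minutes at 37 °C, keeping the timing identical between lots.
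4. Fix promptly, permeabilize by the procedure recommended for the antibody, and stain from one master mix. Acquire all samples at the same settings.
5. Subtract the unstimulated median pSTAT6 fluorescence from each stimulated value. Fit a four-parameter logistic curve against log concentration for each lot.
6. If the slopes and plateaus agree, calculate the replacement's relative potency as the old EC50 divided by the new EC50. Divide the usual working concentration by that value. A relative potency of 0.5, for instance, would call for 4 ng/mL in place of 2 ng/mL.
7. Repeat with independently prepared dilutions, and confirm that the adjusted concentration reproduces the old lot's signal.

If the curves overlap, the original discrepancy probably came from a dilution error or a damaged aliquot, and no adjustment is needed. If their shapes or plateaus differ reproducibly, a single correction factor will not make the lots equivalent, so contact the supplier.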